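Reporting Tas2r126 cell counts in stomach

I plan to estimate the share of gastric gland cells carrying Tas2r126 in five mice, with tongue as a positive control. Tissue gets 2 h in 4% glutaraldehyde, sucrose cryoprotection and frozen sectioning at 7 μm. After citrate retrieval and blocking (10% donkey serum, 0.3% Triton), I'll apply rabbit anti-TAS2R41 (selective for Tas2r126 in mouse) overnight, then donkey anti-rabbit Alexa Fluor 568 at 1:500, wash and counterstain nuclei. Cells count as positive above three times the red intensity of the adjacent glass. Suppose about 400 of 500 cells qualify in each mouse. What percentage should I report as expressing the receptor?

The arithmetic gives 80%, but what that means depends on why the cells are red. Routine immunofluorescence was worked out largely on formaldehyde-fixed or acetone-fixed material, and it relies on unstained tissue being fairly dark. Your tissue won't be. Glutaraldehyde reacts with proteins to form fluorescent products that emit broadly, including in the Alexa Fluor 568 channel, and 4% for two hours is a heavy dose. Citrate retrieval and serum blocking won't remove that fluorescence. Leftover aldehydes can also bind antibodies, although the serum should reduce this.

The background only needs to reach three times the intensity of bare glass to make a cell positive. Glass contributes little beyond camera offset and stray light, so protein-rich parietal and chief cells would probably pass with no antibody at all. Tongue won't expose the problem just by looking positive, since it will glow too. Also, gastric bitter receptors are most clearly associated with sparse tuft and endocrine cells, so 80% would need good supporting evidence.

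The same crosslinking may mask the epitope despite retrieval. That is less certain, but it means that subtracting the background might not recover the true count.

I wouldn't report any percentage as expressing the receptor from this protocol. The 400 of 500 most likely reflects fixative-induced fluorescence, and a section with no antibodies should give a similar count. Instead, fix fresh tissue in 4% paraformaldehyde for a few hours, and set the threshold from gland cells in matched no-primary and rabbit IgG sections, imaged with identical settings. Check that tongue staining is confined to a subset of taste bud cells, and confirm the gastric pattern with knockout tissue or in situ hybridisation. If these blocks are all you have, try sodium borohydride quenching and a far-red secondary, but count only if the negative sections become convincingly dark.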